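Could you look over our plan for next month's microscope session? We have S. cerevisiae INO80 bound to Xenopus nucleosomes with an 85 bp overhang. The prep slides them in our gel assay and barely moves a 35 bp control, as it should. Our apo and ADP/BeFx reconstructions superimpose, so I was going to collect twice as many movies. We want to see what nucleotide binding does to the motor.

Change the histones first, because more movies will probably just sharpen the same state. Frog nucleosomes preserve overhang sensing, yet they slow yeast INO80 by tens of times and mask its structural response to nucleotide.

Rebuild your octamers with yeast H2A, H2B and H3 together. Your Xenopus H4 is fine to keep. Confirm faster sliding on the same 85 bp construct, running both substrates at 10°C with 40 nM enzyme and 10 nM nucleosomes. Then freeze both nucleotide conditions on the new substrate. Until then, your superimposable maps speak only for frog nucleosomes.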